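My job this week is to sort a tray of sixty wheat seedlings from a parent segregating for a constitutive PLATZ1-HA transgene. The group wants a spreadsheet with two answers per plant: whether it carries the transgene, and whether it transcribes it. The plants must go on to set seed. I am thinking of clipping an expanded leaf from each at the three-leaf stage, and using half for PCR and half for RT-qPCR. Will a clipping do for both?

PLATZ1 and leaves together make me pause, because expanded seedling leaves of these overexpressors give empty western lanes. They make the tagged protein, but the proteasome helps hold it too low to see. If I were scoring protein, I would want shoot apices with their nodes or young stems, and I would try MG132 on leaf protoplasts before rejecting anything.

My two columns are DNA and RNA, however. The transgene is in the leaf, its transcript is abundant there in expressing plants, and neither assay needs any protein to build up. Clippings will do, and they leave the growing point intact.

First I will label every plant and cut the same leaf from each on one morning, cleaning the scissors between plants. The RNA half goes straight into liquid nitrogen. I will sample nontransgenic seedlings the same way.

For genotyping, I will use primers spanning the junction between the promoter and the coding region, so that native PLATZ1 cannot amplify. Each run gets a known carrier, wild-type DNA and water. An endogenous gene will show that each extract can be amplified, and any sample that fails this check gets extracted again.

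For transcription, I will extract RNA from the carriers, treat it with DNase and reverse transcribe equal amounts. One qPCR primer will sit in the tag, to separate transgene message from native message. I need reactions without reverse transcriptase, since leftover transgene DNA would give the same product, as well as wild-type cDNA and no-template wells. I will check primer efficiency and melt curves, and normalise to two stable reference genes.

A plant counts as a carrier if it gives the junction product, and as transcribing if it gives a specific signal well clear of its negative controls. Borderline plants get a second clipping. I will book the qPCR machine and sample the leaves as planned.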